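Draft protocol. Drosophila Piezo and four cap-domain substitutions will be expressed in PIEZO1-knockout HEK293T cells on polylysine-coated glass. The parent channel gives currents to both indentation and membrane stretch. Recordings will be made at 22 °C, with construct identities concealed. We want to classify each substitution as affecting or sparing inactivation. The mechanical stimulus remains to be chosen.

Comments. Your classification depends on why a signal falls during a supposedly steady input. Anything viscoelastic sheds force when held at a fixed displacement, and a sensor within it may switch off for that reason alone.

If you choose a probe, the relaxing cell could thus make a defective substitution appear to spare inactivation. Mammalian PIEZO1 mutants with severe defects can show normal poke decay, probably because they deactivate as the force fades. Reports are mixed, and the fly channel may behave differently, so include a check:

1. Record every construct by cell-attached pressure clamp, at −60 mV in a high-potassium bath.
2. Apply 500 ms suction steps in 5 mmHg increments, allowing ten seconds for recovery, and find where each response saturates.
3. Average the ratio of peak to remaining current at three near-saturating pressures.
4. Measure availability with a strong pulse, both from rest and immediately after 500 ms of weak suction. Start with −60 and −20 mmHg, adjusting to the fly curves.
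5. Poke the same constructs to see whether the assays disagree, but score a substitution as sparing only if steps 3 and 4 both match the parent.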